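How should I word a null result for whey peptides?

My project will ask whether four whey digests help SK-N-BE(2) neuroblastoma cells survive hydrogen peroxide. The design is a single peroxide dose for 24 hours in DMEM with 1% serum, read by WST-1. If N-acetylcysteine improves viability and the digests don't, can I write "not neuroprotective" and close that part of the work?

Write "no protection detected in this medium at this injury level," and keep the work open. In differentiated SH-SY5Y cells, your design misses carnosic acid, which clearly protects in Neurobasal/B27. N-acetylcysteine rescues those cells in either medium, so its success doesn't exclude a miss. Your line and digests may behave differently, but a similar effect would make your conclusion wrong.

To find out, switch half your wells to serum-free Neurobasal-A with 0.4% antioxidant-free B27 a day ahead, and half to high-glucose DMEM with 1% serum, with antibiotics throughout. Titrate peroxide in each for 24 hours alongside vehicle, digests, 5 µM carnosic acid or 1 mM N-acetylcysteine. Both sets need vehicle-only, digest-only and cell-free wells.

Read LDH leakage as well as WST-1. For each medium, protection is 100 × (digest plus peroxide − peroxide only) / (unstressed vehicle − peroxide only). Compare estimates and confidence intervals at equal damage, which may require different doses.

Should carnosic acid fail in both, check the stock and injury severity before accepting negatives. Continue with any digest that works in either medium.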